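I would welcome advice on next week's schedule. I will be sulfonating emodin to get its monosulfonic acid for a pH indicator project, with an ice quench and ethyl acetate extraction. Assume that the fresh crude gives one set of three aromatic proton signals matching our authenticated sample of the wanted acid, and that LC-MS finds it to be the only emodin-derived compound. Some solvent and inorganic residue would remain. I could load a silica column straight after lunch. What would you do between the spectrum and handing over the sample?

Load the column after lunch. With the data you describe, the crude is ready to purify.

The time to pause is when oleum leaves you with di- and trisulfonated emodin in the worked-up material. Those compounds lose their surplus sulfonic acid groups during about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid, so such a mixture deserves a stir and a second spectrum before anyone separates it. Your crude would contain only the wanted acid from the outset. There would be no surplus groups to remove, and the stir would have nothing to accomplish.

Elute from silica with 10:1 ethyl acetate/ethanol, combine the product fractions, evaporate and dry to constant weight. Record the yield and characterize the purified compound as you normally would. Its proton spectrum should match your authenticated sample, and the calculated m/z for [M−H]⁻ is 349.0024. Then label the vial and pass it on for the indicator work.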